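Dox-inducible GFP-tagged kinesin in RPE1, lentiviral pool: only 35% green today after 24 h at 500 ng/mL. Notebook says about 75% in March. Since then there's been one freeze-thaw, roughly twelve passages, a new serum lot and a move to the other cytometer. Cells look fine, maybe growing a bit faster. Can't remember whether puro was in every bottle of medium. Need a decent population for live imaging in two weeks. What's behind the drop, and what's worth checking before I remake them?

My best bet is that the pool has drifted through silencing of the Tet cassette and outgrowth of nonexpressing cells. Twelve passages with patchy selection is enough, especially if leaky kinesin slows division. Next come tired dox and the cytometer settings. Serum is less likely, since tetracycline contamination mainly raises background.

Thaw your earliest vial today. Once it recovers, compare it with the current pool using no dox, old dox and fresh dox at 500 and 1,000 ng/mL, reading at 24 and 48 hours. Gate on parental cells and check the wells by microscope. If only the early vial reaches 75%, it's drift, so use those cells. If fresh dox rescues induction, replace the stock. If the microscope shows mostly green cells but flow doesn't, adjust gain and gating. If both pools stay low, try the old serum.

Without a good early vial, induce for 24 hours, sort moderately green cells this week and expand without dox. That fits your deadline, and even 35% is workable for imaging individual cells. Don't count on puro, because hTERT RPE1 cells are often already resistant, and selection doesn't guarantee inducibility.

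I'd remake them only if the sorted cells fade quickly, though preparing virus now is cheap insurance. Freeze several vials of whichever population works.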